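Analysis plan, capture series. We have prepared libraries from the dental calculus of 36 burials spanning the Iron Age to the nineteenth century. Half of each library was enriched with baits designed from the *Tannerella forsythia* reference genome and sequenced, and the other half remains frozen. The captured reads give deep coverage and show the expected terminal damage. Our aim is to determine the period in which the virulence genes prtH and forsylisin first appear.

Species identification will precede gene scoring. Ancient calculus often contains *Candidatus* Tannerella abscondita, a sister species lacking both genes. Its DNA can bind our baits and map to *T. forsythia*, imitating an ancestor that later gained virulence. We will therefore shotgun-sequence the frozen halves, assemble and bin each de novo, and cluster the bins with genomes from across the genus at 95% average nucleotide identity. References will be chosen once marker trees support the clusters. SNPs and gene frequencies will be compared within each species, with absences confirmed by read mapping.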